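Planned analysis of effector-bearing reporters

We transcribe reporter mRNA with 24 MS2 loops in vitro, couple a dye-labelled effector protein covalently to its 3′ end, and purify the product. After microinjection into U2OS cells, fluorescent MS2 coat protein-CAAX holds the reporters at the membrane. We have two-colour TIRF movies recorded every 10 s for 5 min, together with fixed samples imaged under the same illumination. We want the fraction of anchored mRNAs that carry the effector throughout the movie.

The effector is joined to the RNA by a covalent bond, so it cannot exchange with other copies. Slow imaging misleads when an effector is recruited through a reversible interaction such as PP7 coat protein on one loop. There, visits last seconds and recur, so sub-second frames are needed for dwell and tethering is scored from brief visits. Here, a spot present in successive frames is the same molecule, and the existing movies are suitable.

We will register the channels, track the RNAs and score a reporter as positive if the effector colocalises throughout its track. We will bridge single missing frames to allow for blinking or missed detection. Only RNAs followed for the full movie will enter the denominator, and we will report fractions per cell. Exchange of individual MS2 coat proteins does not matter, because many hold each RNA at once.

We will estimate chance overlap by shifting one channel and use the fixed samples for an approximate bleaching correction. Incomplete dye labelling will make the fraction a lower bound. No faster acquisition is needed.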